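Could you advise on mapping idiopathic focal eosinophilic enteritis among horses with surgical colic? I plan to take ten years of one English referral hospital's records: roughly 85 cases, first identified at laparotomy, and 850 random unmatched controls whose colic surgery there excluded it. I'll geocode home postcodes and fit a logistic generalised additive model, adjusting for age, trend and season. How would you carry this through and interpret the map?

The natural reading is that peaks on your map mark places where a horse undergoing colic surgery has higher odds of having this lesion. To get there, fit a two-dimensional smooth of easting and northing, with smooths for age and date and a cyclic term for season. With 85 cases, keep these modest and estimate smoothness by REML. Count each horse once, and use the postcode where it was kept. Map odds ratios relative to the study average, test the spatial term, show pointwise uncertainty, and mask areas with few horses.

What could undo that reading is referral, since horses near the hospital are more likely to reach it. To create a false pattern, however, distance would have to filter cases differently from controls. That would be a real risk with controls from the general horse population, or with mild colics that distant vets manage at home. Here, both groups had colic severe enough for surgery and travelled to the same hospital. Nobody knew the diagnosis until laparotomy, so it could not have guided referral. Some rapidly deteriorating controls might be lost on longer journeys, but across a broad mixture of surgical lesions that should be a modest influence, unlikely to produce a distinct hotspot.

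The shared effect of distance therefore largely cancels in the odds ratio, and the natural reading holds. A well-supported peak identifies an area where this disease makes up a larger share of surgical colic within your catchment, after allowing for age, trend and season.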